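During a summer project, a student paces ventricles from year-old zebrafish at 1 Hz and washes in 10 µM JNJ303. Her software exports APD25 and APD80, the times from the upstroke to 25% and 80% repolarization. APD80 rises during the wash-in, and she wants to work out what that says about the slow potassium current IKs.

Crediting IKs would probably name the wrong current, because this dose leaves zebrafish Kv7.1/KCNE1 largely unblocked.

Start from APD80 = APD25 + (APD80 − APD25). A delay in either term raises the total. IKs acts mainly late, so blocking it should enlarge the second term. IKr shares that work, so removing IKr should magnify the prolongation.

She should therefore calculate that difference per heart, then retest during continued 10 µM E4031, after 30 minutes and a stable baseline. JNJ303 typically enlarges the first term and gains nothing detectable from IKr block, suggesting another target.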